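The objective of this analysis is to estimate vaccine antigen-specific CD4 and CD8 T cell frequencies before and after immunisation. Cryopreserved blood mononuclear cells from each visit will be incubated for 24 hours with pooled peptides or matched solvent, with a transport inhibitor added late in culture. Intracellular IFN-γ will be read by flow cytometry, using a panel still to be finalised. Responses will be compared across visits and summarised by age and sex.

**Rationale.** Endpoints will count conventional T cells only. In cultures of this length, IFN-γ from peptide-specific cells induces IFN-γ in MAIT, γδ and NK cells, which may then form the majority of positive events. This signal survives solvent subtraction because it requires the peptide response, and it survives CD69 gating because bystanders also upregulate that marker. CD8 estimates should be most affected, as most MAIT cells express CD8. Variation in MAIT abundance could also distort age and sex comparisons.

**Derivation.** The panel will include TCRγδ, Vα7.2 and CD161, and analysts will process every well in this order:

1. Retain viable, single CD3+ lymphocytes, thereby eliminating NK cells.
2. Exclude all TCRγδ+ events.
3. Exclude events that are both Vα7.2+ and CD161-high. Either marker alone would also discard conventional cells.
4. Define CD4 and CD8 populations within what remains, and count IFN-γ+ events in each.
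5. Calculate 100 × IFN-γ+ count ÷ conventional parent count.
6. Subtract the solvent percentage from the peptide percentage.

**Quality control.** All IFN-γ+ events will be traced back to their lineages, and each participant's estimate will be tabulated with and without steps 2 and 3. Samples whose MAIT frequency is appreciably lower with peptide than with solvent will be flagged, because marker downregulation can defeat the exclusion.

**Pilot.** Evidence for this effect comes from SARS-CoV-2 spike peptides, and its size and onset with other antigens are uncertain. Several donors will therefore be tested at both eight and 24 hours, with little bystander activity expected at eight. If interpretation remains unclear, the IFN-γ receptor will be blocked before stimulation with 10 μg/ml anti-CD119, alongside an isotype control. Loss of unconventional responses with retention of conventional ones would support a bystander origin.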